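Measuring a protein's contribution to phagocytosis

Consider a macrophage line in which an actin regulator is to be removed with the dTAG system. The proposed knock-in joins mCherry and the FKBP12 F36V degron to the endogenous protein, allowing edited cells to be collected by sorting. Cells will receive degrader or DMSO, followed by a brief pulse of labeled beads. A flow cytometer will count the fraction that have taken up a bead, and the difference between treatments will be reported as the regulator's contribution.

A hasty reading could call the regulator dispensable when the tag had already disabled it. If rapid uptake demands high activity, a partly defective mCherry fusion makes the DMSO sample a knockdown too. The difference then shrinks or vanishes, even though degradation works and less demanding phenotypes still respond.

The default construct should therefore contain only a linker, the degron and a short epitope such as HA. Fluorescence is worth adding only for live imaging of the target. Enrich edited cells with a separately expressed drug marker, clone and genotype them, and confirm depletion by HA immunoblot.

Next, run the parent and tagged line through the bead assay, with and without degrader, in at least three biological replicates. Let P be uptake in the untreated parent, V in the tagged line with DMSO, and I with degrader. The tagging cost, 1 − V/P, should be near zero, and the parent should ignore the degrader. The depletion effect is 1 − I/V.

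Evidence that size causes the damage is limited, and small tags can also harm. An existing fluorescent line that passes this comparison can stay.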